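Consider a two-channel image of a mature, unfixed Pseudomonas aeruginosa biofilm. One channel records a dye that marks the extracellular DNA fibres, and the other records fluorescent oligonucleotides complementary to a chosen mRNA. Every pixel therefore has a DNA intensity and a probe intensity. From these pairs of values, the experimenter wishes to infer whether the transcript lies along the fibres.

Signal above background is roughly proportional to R × A × F, where R is the RNA originally present, A its accessible fraction and F the fraction of fibre retained. Native fibres have F = 1, but their DNA shields bound RNA, making A nearly zero whatever R is. Cutting DNA raises A and lowers F, so signal peaks at partial digestion. Therefore, precede hybridisation with RNase-free DNase I for 30 minutes at 37°C, testing 0, 0.02, 0.05 and 0.1 mg/mL. Take the smallest dose that clearly labels unbroken fibres, typically 0.05–0.1 mg/mL.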